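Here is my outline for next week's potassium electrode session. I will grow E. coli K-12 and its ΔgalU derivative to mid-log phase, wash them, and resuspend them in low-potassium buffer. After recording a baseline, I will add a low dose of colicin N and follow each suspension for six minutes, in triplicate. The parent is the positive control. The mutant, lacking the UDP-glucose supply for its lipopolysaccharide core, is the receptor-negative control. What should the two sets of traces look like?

The gene you have deleted supplies the sugar precursor, but it is not the one that attaches the sugar to the core. For colicin N this matters a great deal. Expect ΔgalU to lose potassium almost like the parent, leaving you with two rising traces and no negative control.

The strains that stay at baseline are the glucose transferase mutant ΔwaaG and the heptose transferase mutant ΔwaaF. This is probably because colicin N does not bind specifically to lipopolysaccharide cut short before the first glucose. Why ΔgalU differs is unsettled. It may keep enough glucose-bearing core, or ΔwaaG may also lose phosphates or OmpF.

I would revise the session as follows.

1. Make ΔwaaF your intended negative control, since it is also resistant by growth, whereas ΔwaaG is partly sensitive. Do not substitute ΔwaaQ, which still gives a partial efflux response.
2. Run the parent, ΔgalU, the matching transferase mutant ΔwaaG, and ΔwaaF together. Give each a toxin run and a buffer-only run, so that spontaneous leakage is not counted as a response.
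3. Use the dose and recording time planned for the real experiment. At 100 molecules per cell for seven minutes at 37°C, neither transferase mutant should show toxin-induced efflux. Check again before going higher or longer, particularly with ΔwaaG.
4. Confirm that the parent responds, then compare each mutant with its own untreated trace. Any mutant that matches will serve, and any that responds will not.
5. If ΔgalU responds and ΔwaaG does not, remove ΔgalU from the controls. Run a lipopolysaccharide gel before making any claim that the glucose is unnecessary. Bands level with the parent's full core would support leakiness, but their absence would not rule it out.

Obtain the two transferase mutants before the session, and proceed with ΔwaaF once it passes step 4.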